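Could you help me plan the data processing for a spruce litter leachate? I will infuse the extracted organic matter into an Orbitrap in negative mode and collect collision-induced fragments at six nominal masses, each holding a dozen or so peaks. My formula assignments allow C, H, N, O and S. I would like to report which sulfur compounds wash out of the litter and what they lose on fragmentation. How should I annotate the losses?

Before filtering by formula, match all precursor-minus-product differences against a broad loss list that includes P, Cl and F. In terrestrial organic matter, some precursors, especially CHOS ones, match such losses, and filtering first erases that challenge to their formulas. The evidence is slim, and unresolved ions, misassignment or chance could each be responsible.

Compare the matched elements with each assignment, strongest precursors first. Keep formulas whose matches agree, and treat sparse matches as inconclusive. Where conflicts recur, report the formula as uncertain, and claim no new element without independent confirmation.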